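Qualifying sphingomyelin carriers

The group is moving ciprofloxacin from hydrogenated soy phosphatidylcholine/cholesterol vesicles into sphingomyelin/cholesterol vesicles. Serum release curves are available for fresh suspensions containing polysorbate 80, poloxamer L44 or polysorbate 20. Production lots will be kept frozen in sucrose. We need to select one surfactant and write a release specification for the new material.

1. Rescreen candidates through freeze-thaw, because fresh curves cannot establish compatibility. With the soy lipid, polysorbate 80 and poloxamer L44 cause agglomeration despite sucrose, while polysorbate 20 and Brij 30 do not. Begin with the latter pair, remembering that this guidance covers only one formulation.
2. Mix several surfactant levels at about 4:1 sucrose to lipid by weight, wait thirty minutes, and freeze 1 mL samples in liquid nitrogen. Carry along unfrozen and surfactant-free frozen controls to identify what causes each change.
3. Examine samples after room-temperature thawing and vortexing, then again half an hour later, since clouding can be delayed. Drop any that settle or grow cloudier.
4. Promptly measure initial percent free drug, B, and the serum curve. Compare it with B + (1 − B/100) × F(t), where F(t) is the frozen control's percentage release. Agreement means the additive supplies only a burst.
5. Specify burst and subsequent release separately, using thawed material. Drug crystallization slows the soy formulation to roughly half speed, and your unfrozen control will show whether sphingomyelin vesicles slow similarly.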